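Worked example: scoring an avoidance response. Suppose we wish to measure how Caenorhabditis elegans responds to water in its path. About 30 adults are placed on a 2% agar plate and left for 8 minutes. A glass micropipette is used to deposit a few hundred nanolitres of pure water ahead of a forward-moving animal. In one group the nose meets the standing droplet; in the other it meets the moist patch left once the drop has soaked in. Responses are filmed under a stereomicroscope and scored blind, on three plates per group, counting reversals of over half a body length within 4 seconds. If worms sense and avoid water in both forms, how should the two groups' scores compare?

My first thought is that the pipette or droplet could act as a touch stimulus. The drop lands ahead of the worm, though, so the glass never touches it, and such a tiny volume should cause little vibration. The meniscus does pull on the nose, but a crawling worm already carries a water film, and drops of bland buffer usually provoke few reversals. Mechanics might add some responses to the droplet group, but could hardly explain frequent reversals at a patch with no standing liquid.

Could surface tension instead hold the worm and hide its avoidance? A drop this small spreads shallowly on agar, and worms can back away from small drops of repellent, so I would not expect much suppression.

I also consider that pure water briefly dilutes whatever is dissolved in the agar. That happens in both groups, so it bears on which cue signals water, without giving me a reason to expect opposite responses. The patch will fade, so encounters should follow soon after absorption.

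If worms sense and avoid both forms, I expect high and broadly similar reversal scores in the two groups, clearly above the spontaneous rate over four seconds on untouched agar. The droplet may score somewhat higher, but a comparable response to the patch would show that meeting a liquid surface is unnecessary.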